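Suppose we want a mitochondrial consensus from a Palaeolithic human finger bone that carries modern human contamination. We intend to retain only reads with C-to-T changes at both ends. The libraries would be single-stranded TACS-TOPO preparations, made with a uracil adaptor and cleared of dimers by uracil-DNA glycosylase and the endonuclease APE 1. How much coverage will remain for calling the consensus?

Start with the molecules. Over time, some cytosines become uracils, which are sequenced as T. Let N be the number of unique ancient mitochondrial reads, p the fraction showing 5′ C-to-T, and q the fraction of those also showing it at the 3′ end. With mean retained length L and genome length G, filtered coverage is about N × p × q × L / G.

Now q depends on the preparation as well as the bone. In ancient TACS-TOPO libraries, the proposed adaptor and digestion eliminate the 3′ signal. Cutting at the sample's own uracils is the suspected reason, though unproven. So q falls to background and filtered coverage collapses, while yield, mapping rate and 5′ damage give no warning.

It follows that q must be protected at the bench. Substitute a dSpacer, a stable residue with no base, for the uracil near the first adaptor's 5′ end, and use neither enzyme. Copy with Taq and amplify with a uracil-tolerant polymerase. Inspect a gel, since more dimers escape at very low input. Then estimate coverage and call the consensus from this library.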